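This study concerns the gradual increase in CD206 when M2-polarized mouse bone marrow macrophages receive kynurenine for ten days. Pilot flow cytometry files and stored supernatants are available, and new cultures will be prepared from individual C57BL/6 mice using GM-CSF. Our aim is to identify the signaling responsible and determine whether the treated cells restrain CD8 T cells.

The primary analysis will test dependence on quinolinate production, because receptor inhibition alone cannot distinguish kynurenine from its products.

Each mouse will contribute six conditions: vehicle, 20 µM kynurenine and 20 µM quinolinate, with or without the kynurenine 3-monooxygenase inhibitor UPF648. We will model day-ten CD206 positivity using metabolite, inhibitor and their interaction, with mouse as a blocking factor. Each metabolite's effect will be estimated against its corresponding vehicle, with confidence intervals.

We will infer mediation only if the inhibitor lowers measured quinolinate production, reduces the kynurenine effect and preserves the quinolinate effect. Failure to lower quinolinate will make the test inconclusive. An undiminished kynurenine response under verified inhibition will favor direct signaling or another branch.

Secondary analyses will assess whether quinolinate acts by day six and whether T-cell proliferation falls. Co-cultures will start near five T cells per macrophage, adjusted until controls barely suppress.

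If mediation holds, we will test NMDA receptor knockdown and measure Foxo1 and PPARγ. This route remains provisional, and an aryl hydrocarbon receptor contribution is not excluded.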